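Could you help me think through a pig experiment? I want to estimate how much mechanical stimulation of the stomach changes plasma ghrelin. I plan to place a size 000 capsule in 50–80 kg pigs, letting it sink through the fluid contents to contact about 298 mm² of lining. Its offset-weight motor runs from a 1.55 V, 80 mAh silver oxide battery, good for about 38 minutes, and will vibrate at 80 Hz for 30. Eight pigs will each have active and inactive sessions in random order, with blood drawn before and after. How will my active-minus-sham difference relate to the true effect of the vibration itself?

Let's start at the battery, because the active capsule delivers heat as well as movement. We have 1.55 V times 80 mAh, or about 450 J, spent over 38 minutes. That is roughly 0.2 W, or 350 J per session, and nearly all of it ends up as heat.

Where does that heat go? Even 100 mL of fluid with no losses would warm by only about 0.8 °C. Locally, conduction into completely still, watery surroundings gives a rough rise of 3 °C at the capsule surface. But the 298 mm² contact patch is only part of that surface, the vibration stirs the fluid, and mucosal blood flow removes heat, so a degree or so is more plausible. Injury within 30 minutes would need the lining to stay around 43 °C or above, compared with a pig's normal 39 °C. Heating is therefore unlikely to injure it or appreciably shift whole-stomach hormone output.

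Now we follow the ghrelin from mucosal cells through the portal blood and liver into the circulation. Clearance is fast enough for a change in secretion to appear within 30 minutes, although the fall or rise may not be complete. Fasting, handling, any anaesthesia and the capsule's weight act in both sessions, so they should subtract out when timing is matched.

In the sample tube, esterases convert acyl ghrelin to des-acyl ghrelin, and proteases degrade it further. Equal fractional losses would shrink an absolute difference while largely preserving a percentage change. Chilled EDTA tubes with AEBSF, prompt spinning and acidified plasma keep this loss small.

So your active-minus-sham difference in before-to-after change should be a fair estimate of the effect of vibration itself, with no meaningful thermal correction. It describes what 30 minutes at 80 Hz adds to an inactive capsule, at your chosen sampling time and feeding state.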